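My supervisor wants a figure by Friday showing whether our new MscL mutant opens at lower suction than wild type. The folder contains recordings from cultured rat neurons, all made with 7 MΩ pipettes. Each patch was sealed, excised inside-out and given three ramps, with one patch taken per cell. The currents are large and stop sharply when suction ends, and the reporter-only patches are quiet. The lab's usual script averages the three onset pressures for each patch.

A rushed verdict that three ramps are too few would throw away usable data and send someone back to the rig for nothing. That worry belongs to cell-attached recordings. There, early pulls often produce small partial bursts, probably because the cytoskeleton resists stretching, and a mutant can resemble wild type until repetition brings out full responses.

These patches were excised before the ramps began, which already reduces that support. The traces agree, since large currents with sharp closure are what I would have been cycling the patch to obtain. I have no reason to drop the first sweep or ask for more.

I will use the usual script. With the construct labels hidden, I will confirm that each sweep returns to baseline and that the marked pressure sits at the first evoked current. Then I will average the three values per patch and plot one point per neuron. Friday's figure will show the difference between mutant and wild type with its confidence interval, and the legend will identify these as excised-patch thresholds.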